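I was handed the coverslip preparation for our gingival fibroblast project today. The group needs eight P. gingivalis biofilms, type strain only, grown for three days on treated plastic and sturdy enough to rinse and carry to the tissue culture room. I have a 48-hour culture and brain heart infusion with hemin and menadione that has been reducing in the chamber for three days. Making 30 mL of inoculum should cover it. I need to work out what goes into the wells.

My instinct is to be generous, since this organism grows slowly and I'll discard medium every day. But I need attached cells, and a heavy start, around A600 0.1 to 0.3, can give less biofilm or none. Seeding at 0.01 should establish well through the feeds, so that is my default.

I'll wash the culture once in PBS, resuspend it in the reduced medium and read it. If it reads 1.0, I need 0.01 × 30 ÷ 1.0 = 0.3 mL, plus 29.7 mL of medium. Then I'll incubate anaerobically for 72 hours, swap about three-quarters of the medium daily and finish with one gentle PBS rinse.

I shouldn't oversell this, because the density effect is thinly documented and unexplained. I'll check 0.003, 0.01, 0.03, 0.1 and 0.3 with three separate cultures, judging by crystal violet left after rinsing, less a medium-only coverslip.

If I find bare plastic under cloudy broth, my next move is fewer cells. If the broth is clear too, I'll check the starter's viability and the chamber's atmosphere.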